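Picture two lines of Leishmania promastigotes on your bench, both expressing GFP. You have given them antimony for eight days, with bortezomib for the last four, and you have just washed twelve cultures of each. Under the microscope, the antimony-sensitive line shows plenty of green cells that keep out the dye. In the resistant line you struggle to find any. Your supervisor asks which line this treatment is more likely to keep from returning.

Put those cultures back in the incubator, and count how many regrow. Look weekly for motile, multiplying cells. At your deadline, say three weeks, divide the regrown cultures by twelve for each line and attach a binomial interval. Keep watching the negatives afterwards.

Why wait? Those green cells have membranes and leftover protein, but they may never divide again. Your almost empty cultures need only a few competent cells. So the better-looking line can be the one that mostly fails, and you must measure that afresh for every line and schedule.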